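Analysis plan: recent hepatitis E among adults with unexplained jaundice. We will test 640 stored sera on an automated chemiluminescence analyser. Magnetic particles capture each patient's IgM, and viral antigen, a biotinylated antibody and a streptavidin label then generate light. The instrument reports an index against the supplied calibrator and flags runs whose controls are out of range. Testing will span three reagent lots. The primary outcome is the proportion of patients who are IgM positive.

A negative will enter the analysis only if an independently confirmed, weakly positive hepatitis E IgM serum reads positive in the same run, and a known negative reads negative. Instrument flags are insufficient because supplied controls may be biotinylated IgM, which links particle to label even when the antigen or detection antibody has failed. How many products use such controls is unknown, so we will request their composition.

Each lot will first be screened with 8 to 10 known negative, weak and strong sera, beside a working lot where available. We will chart the weak serum's light output and index, with limits at the mean ± 3 standard deviations of repeated good runs.

Negatives from runs where that serum failed or was omitted will be coded as unverified, then retested with working reagents or at a reference laboratory. The primary outcome will wait for those results. Ignoring false positives, observed prevalence equals true prevalence multiplied by sensitivity, so one dead lot used on a third of the sera would hide roughly a third of the cases.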